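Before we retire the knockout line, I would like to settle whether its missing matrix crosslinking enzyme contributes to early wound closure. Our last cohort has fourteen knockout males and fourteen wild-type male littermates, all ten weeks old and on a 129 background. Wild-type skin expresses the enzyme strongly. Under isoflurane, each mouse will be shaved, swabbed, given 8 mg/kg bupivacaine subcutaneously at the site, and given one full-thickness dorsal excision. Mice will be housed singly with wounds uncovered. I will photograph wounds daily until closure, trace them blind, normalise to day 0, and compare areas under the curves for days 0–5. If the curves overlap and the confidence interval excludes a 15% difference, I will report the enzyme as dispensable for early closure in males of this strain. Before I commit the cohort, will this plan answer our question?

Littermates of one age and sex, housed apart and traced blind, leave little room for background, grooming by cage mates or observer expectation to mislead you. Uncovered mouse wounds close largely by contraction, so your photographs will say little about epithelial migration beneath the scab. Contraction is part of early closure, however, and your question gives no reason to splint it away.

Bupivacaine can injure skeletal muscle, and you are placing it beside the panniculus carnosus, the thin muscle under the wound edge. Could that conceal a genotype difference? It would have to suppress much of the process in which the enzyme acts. Nothing in your design tells me whether one injection can do that, but a small amount of experimental evidence indicates that it can. Bupivacaine at the site can slow early closure for several days, affecting wild types enough to abolish a real difference from a knockout. Whether muscle injury has anything to do with it is unknown, and findings vary among laboratories, so you would have to check it in this line. With every mouse receiving the drug, a masked contribution and a dispensable enzyme would look alike. Closure by the usual day would not distinguish them either.

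The present plan therefore cannot safely support your negative conclusion. Since this is your last cohort and excluding a 15% difference takes precision, I would make that check with all fourteen of each genotype, replacing the bupivacaine with saline. Settle on systemic pain relief with your veterinarian, give it to every mouse and name it in the report, because it may also affect repair. If the curves for days 0–5 still overlap and the interval excludes your margin, you will have much firmer grounds for retiring the line.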